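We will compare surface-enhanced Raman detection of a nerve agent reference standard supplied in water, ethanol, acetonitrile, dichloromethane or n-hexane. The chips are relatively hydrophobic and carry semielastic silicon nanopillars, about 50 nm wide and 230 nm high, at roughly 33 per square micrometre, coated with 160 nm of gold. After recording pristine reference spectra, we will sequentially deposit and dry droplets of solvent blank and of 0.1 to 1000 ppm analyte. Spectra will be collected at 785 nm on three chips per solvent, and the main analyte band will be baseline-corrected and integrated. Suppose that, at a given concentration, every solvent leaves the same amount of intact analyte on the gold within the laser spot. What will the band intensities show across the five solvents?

The obvious reading is that equal amounts of intact analyte under the laser should give equal band intensities. That requires the gold to enhance the signal equally after each solvent has dried.

These pillars make that unlikely. At 33 per square micrometre, their centres are roughly 170 nm apart, and the gold caps narrow the gaps considerably. A drying meniscus can bend such flexible pillars together, creating the nanometre-scale junctions that supply most of the signal. Small changes in those gaps can change enhancement severalfold or more. The pull depends on surface tension and wetting, and surface tension is about 72 mN/m for water against roughly 18–29 mN/m for the four organic solvents. Water should cluster the pillars most strongly where it penetrates between them, although hydrophobicity may limit that penetration, so the ranking is not certain.

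Pristine spectra, blank subtraction and replicate chips cannot correct a systematic change in enhancement. Clustering also tends to persist, so even the first blank droplet may alter the surface for later concentrations. We will compare pristine and solvent-dried chips by electron microscopy, and compare their enhancement using a common reporter applied as a vapour.

We therefore expect intensities to differ despite equal analyte amounts, probably with water highest. Each solvent will need its own calibration, and a stronger band will indicate a better combination of solvent and chip, without implying that more analyte was deposited.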